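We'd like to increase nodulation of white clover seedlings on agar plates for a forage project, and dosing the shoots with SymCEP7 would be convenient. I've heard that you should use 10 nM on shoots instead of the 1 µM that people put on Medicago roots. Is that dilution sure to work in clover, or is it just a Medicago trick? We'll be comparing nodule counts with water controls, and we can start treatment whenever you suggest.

Yes, 10 nM SymCEP7 on shoots promotes nodulation in white clover when dosing starts a day before inoculation. Use that schedule, and you can go straight to your experiment.

The advice to dilute comes from plate-grown Medicago, where the dose that helps on roots lowers nodule number on the cotyledon petioles. In that plant, shoots give extra nodules at 10 pM to 10 nM and no detectable change at 100 nM. Whether a high dose also inhibits clover is an open question, but you have no need to risk it when the low dose works.

Start with peptide that is over 95% pure. Bring it to 10 nM in sterile water, for example by making 50 µl of a 1 µM solution up to 5 ml, and filter sterilize it. Keep the shoots off the agar, and place 10 µl on the cotyledon petioles of each seedling, with water on the controls. Inoculate with your usual clover rhizobia the next day. Refill the droplets daily for five days, and compare counts about two weeks after inoculation.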